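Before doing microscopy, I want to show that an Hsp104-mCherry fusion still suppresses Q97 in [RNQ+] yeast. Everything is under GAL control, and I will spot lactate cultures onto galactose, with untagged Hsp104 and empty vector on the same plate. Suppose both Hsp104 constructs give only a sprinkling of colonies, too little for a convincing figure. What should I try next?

Best answer: It would be tempting to redesign the linker, but a bad tag cannot explain poor rescue by the untagged protein. What both constructs share is that they come on only when the trouble does. Protection that builds slowly has little chance to show itself against an injury that arrives quickly.

With Q97 aggregating in most cells within a few hours, even good Hsp104 can look nearly useless, and you might discard a functional fusion.

Change the preculture first. Grow fresh transformants in lactate, shift a portion to selective 2% galactose overnight, then equalize and spot tenfold dilutions. Treated this way, untagged Hsp104 rescues uniformly and empty vector stays inhibited, probably through progressive loss of Rnq1 seeds and outgrowth of protected cells. Adjust the induction time on those two controls if necessary, and a working fusion should then grow evenly as well. Keep the original plates and count their colonies, since a repeatable surplus over empty vector also argues that the fusion works.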